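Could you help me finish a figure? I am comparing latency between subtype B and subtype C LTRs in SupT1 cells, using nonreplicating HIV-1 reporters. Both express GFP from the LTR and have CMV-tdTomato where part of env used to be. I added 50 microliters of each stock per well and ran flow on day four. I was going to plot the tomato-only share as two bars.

Those bars could overstate latency and mistake a titer difference for a subtype difference. Your cassette separates the tat/rev coding exons, which can cause artificial silence by cutting Tat and Rev output. Relocate it behind the second exons in both reporters, even though Nef goes, and leave env deleted. This effect has not appeared in every lab, so check tat/rev transcripts against each cassette-free parent. Then repeat with serial dilutions, as more inoculum means less latency, and read the subtype difference where total tomato-positive percentages match.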